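A hydroxylamine quench is intended to destroy excess reagent before crude compounds are screened against proteins by mass spectrometry. But the quencher stays in the mixture and can abolish certain proteins' signals, possibly by making them unstable. Whatever one step leaves behind becomes an ingredient of the next.

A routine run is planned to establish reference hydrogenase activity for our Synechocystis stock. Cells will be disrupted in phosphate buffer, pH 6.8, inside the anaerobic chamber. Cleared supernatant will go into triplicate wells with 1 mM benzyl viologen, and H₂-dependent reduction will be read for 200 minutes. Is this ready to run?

Nothing separates the enzyme from its dissolved neighbours, which can suppress a measurement much as the quencher does. Here they probably include small inhibitors or residual oxygen. The reference value would be low, and the trace may end near thirty minutes even inside the chamber.

There is no reagent to leave out, so the extract needs cleaning, and this enzyme also benefits from a thiol. Expect the following to roughly double the maximum and extend activity beyond two hours.

1. Flush a 5 mL desalting column with 25 mL of anoxic buffer.
2. Apply 0.5 mL of supernatant and collect the protein in about 2.5 mL.
3. Dilute to 0.5 mg/mL, adding fresh reduced glutathione to 2.5 mM, and assay anoxically.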